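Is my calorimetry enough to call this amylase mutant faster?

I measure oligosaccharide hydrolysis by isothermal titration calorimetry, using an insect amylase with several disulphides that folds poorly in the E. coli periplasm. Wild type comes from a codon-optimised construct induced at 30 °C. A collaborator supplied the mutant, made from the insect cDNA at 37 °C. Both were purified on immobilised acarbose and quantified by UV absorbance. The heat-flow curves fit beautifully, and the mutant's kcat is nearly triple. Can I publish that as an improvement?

Not yet. Calorimetry still gets kcat by dividing Vmax by enzyme concentration, and your absorbance includes any impaired molecules that bound acarbose. Different codons and induction temperatures can give one protein severalfold different apparent turnover. That evidence comes from a single protease, but you can check by producing wild type both ways.

Introduce the mutation into your wild-type construct, express both at one temperature with the same host and protocol, and compare several separate batches. Until then, report apparent constants and say that the mutation's effect cannot be separated from how the enzymes were produced.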